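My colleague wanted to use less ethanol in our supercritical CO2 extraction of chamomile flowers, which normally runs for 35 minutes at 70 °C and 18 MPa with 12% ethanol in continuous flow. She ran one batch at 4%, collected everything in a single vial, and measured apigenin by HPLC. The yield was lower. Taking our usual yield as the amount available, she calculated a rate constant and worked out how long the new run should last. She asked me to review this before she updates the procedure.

The calculation assumes that both fluids eventually reach the same yield, and one vial cannot test that. Less ethanol can lower the level at which extraction stops. Suppose a weaker fluid gives half the usual yield. A shared plateau predicts about three quarters after doubling the time, but if its curve is already flat, expect only a little over half. The weaker fluid could also keep extracting and nearly catch up. Published findings go both ways, so she needs to check her own flowers.

1. Run both ethanol levels in replicate for at least 70 minutes, changing vials at 5, 10, 20, 35, 50 and 70 minutes. The late vials at 4% matter most.
2. Calibrate the assay down to the concentrations in those vials.
3. Plot cumulative apigenin per gram of flowers against F = flow × time / flower mass. Keep absolute units, since scaling each curve to its endpoint conceals a difference in plateaus.
4. Fit Y = A × (1 − exp(−kF)) with a separate plateau A and rate constant k for each condition. Share A only if the curves converge.
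5. Multiply the weak-to-strong yield ratio at 35 minutes by the weak run's own gain, Y(70 min)/Y(35 min). This gives the share of the usual yield that a doubled run delivers. A gain near 1.1 applies only to a flattened curve.
6. Re-extract the 4% residue with 12% ethanol. Fresh apigenin would show that the flowers were not exhausted.
7. If the loss is unacceptable, vary ethanol, temperature and pressure together in a Box-Behnken design with replicated center points, because the cost of cutting ethanol can depend strongly on the other two.

I recommend holding the update until then. She should choose settings with a high plateau and save solvent by stopping once the curve levels off.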